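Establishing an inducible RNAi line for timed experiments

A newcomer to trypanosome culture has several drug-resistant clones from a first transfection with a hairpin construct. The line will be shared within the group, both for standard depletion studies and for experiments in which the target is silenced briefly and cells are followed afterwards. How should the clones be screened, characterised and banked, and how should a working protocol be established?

Choose a clone that is tightly off without tetracycline and strongly silenced with it, then establish separate conditions for sustained depletion and for pulses. Freeze two vials of every clone first, because RNAi lines can lose responsiveness with passage.

Screen four to six clones with and without 1 µg/ml tetracycline, alongside the parental line, in tetracycline-free serum. Count daily for five to seven days, diluting to keep bloodstream forms below about 1 × 10⁶/ml or procyclics between 10⁶ and 10⁷/ml. Measure knockdown at 24 and 48 hours by western blot, or by RT-qPCR with primers outside the hairpin fragment. Reject clones that grow poorly uninduced, and keep two or three independent ones with matching phenotypes. Late regrowth under induction usually reflects escape from RNAi.

Bank about five master and ten to twenty working vials per clone from log-phase cultures in 10% glycerol, cooled slowly to −80°C and moved to liquid nitrogen. Test a thawed vial for induction. Maintain selection for both the construct and the parental background, and return to a fresh vial every four to six weeks.

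For standard depletion, 1 µg/ml is fine. For pulses it is a large excess, and traces left after washing can maintain silencing. For bloodstream-form pulses, try doxycycline at around 0.3 ng/ml, titrating from 0.03 to 3 ng/ml. Despite its potency, it can wash out well enough at such doses, and it may be more consistent than low-dose tetracycline, though this needs checking in your line. For procyclics, or as an alternative, titrate tetracycline from 1 to 1,000 ng/ml. For each clone, choose the lowest dose that matches full induction in every repeat, since doses on the steep part of the curve reproduce poorly. Then compare pulses of 4, 8, 12 and 24 hours, each followed by three washes in warm medium and transfer to a new flask. Include mock-washed and continuously induced controls, and follow growth and the protein's return for at least three days, as silencing outlasts the drug. Check washout by adding filtered recovery medium to uninduced cells, and reinduce recovered cells with 1 µg/ml tetracycline to show that they are not escapers.

The shared protocol should record clone, serum lot, density, inducer, dose, washes and expected kinetics. Supply single-use inducer aliquots, frozen in the dark, and recheck the dose with each new serum lot.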